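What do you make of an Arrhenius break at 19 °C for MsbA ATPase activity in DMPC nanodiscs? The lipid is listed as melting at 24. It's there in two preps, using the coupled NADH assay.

It most likely reflects the lipid transition. The listed 24 °C is for bulk DMPC; in discs, melting is broad, and an embedded protein can lower it by several degrees by keeping nearby lipids disordered, though the size and direction of the shift need checking for MsbA. An activity break can also mark the transition's lower edge, so 19 °C is plausible.

- Exclude the assay first, since both preps share it. Double the pyruvate kinase and lactate dehydrogenase at your coldest point, where the rate should stay unchanged. Check cuvette temperature and pH too, especially with Tris.
- Measure Laurdan polarization in loaded discs from 10 to 35 °C, looking for a transition spanning the break. Run empty discs alongside to see how far MsbA shifts it.
- Repeat in POPC, which stays fluid throughout. If the break persists, suspect a change in MsbA's rate-limiting step, after confirming that ATP remains saturating.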